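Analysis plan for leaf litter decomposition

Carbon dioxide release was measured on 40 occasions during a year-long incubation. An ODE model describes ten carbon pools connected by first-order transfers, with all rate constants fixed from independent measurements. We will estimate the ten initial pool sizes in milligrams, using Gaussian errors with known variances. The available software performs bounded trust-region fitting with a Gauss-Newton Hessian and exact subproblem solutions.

We will minimize the variance-weighted squared residuals with the existing exact solver, keeping pools nonnegative. When Hessians are approximate, restricting steps to the gradient–Newton plane usually gives more successful starts per gradient evaluation, probably by limiting exposure to curvature errors. That advantage varies between laboratories and needs checking with paired starts.

Here, fixed first-order rates make predictions linear in the initial amounts. Gauss-Newton therefore supplies the true Hessian of a convex quadratic, leaving no curvature error to guard against. We will verify that actual and predicted decreases agree within integration tolerance.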